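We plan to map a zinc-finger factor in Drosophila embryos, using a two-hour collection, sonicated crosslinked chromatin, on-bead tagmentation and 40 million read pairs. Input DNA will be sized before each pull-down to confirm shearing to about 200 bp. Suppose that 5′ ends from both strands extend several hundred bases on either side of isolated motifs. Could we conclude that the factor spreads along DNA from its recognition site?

Most people would blame poor shearing, but sizing the input will have dealt with that.

What it can't vouch for is a later step that chooses among the molecules and gives them new ends. Whenever a pattern of ends is read as the outline of an object, such a step can add width that the object never had.

In your protocol that step is Tn5. It probably favours the longer molecules in a mixture because they offer more targets, and probably holds cut pieces together so that those without the crosslink stay on the beads. A protein sitting at one point could then produce just the profile you describe, and you would report spreading that isn't there.

So no, that result wouldn't be enough. In yeast, on-bead tagmentation skews inserts longer and puts both strands' ends on both sides of a site, resolving it less well than ligation does. For flies this is a suspicion, which you can test by splitting one immunoprecipitate. Tagment half. Elute the rest, reverse its crosslinks, purify, end-repair, A-tail and ligate adapters. Compare insert sizes, and plot each strand around isolated motifs in both 200 bp and 2 kb windows, since the narrow view hides shoulders. A point-bound factor should give the ligated library a forward lobe on the left and a reverse lobe on the right, up to about one insert length apart. Base any claim about spreading on that library.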